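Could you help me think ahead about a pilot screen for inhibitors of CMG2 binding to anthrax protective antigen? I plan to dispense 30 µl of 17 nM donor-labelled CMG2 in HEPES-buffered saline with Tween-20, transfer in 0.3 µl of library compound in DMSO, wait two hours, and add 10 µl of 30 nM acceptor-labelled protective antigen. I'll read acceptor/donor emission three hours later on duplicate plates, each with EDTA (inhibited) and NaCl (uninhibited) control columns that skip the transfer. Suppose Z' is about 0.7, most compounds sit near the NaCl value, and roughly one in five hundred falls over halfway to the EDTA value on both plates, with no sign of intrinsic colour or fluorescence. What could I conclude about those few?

Let's start with what's in the well. We end up with about 13 nM CMG2, 7.5 nM protective antigen and 0.75% DMSO. The controls skip the transfer, so we might wonder whether solvent alone lowers the ratio. To explain the hits, it would have to remove half the signal window, yet nearly every compound well gets the same DMSO and sits near the NaCl value. That worry goes away.

Next, could we be seeing noise or optics? With Z' around 0.7 and similar scatter in both controls, halfway is roughly ten standard deviations from the uninhibited mean, and we see it twice. The ratio cancels much of the volume error, and the lack of colour or fluorescence removes the commonest optical artefacts. A colourless quencher remains possible, so we look at the raw channels: real loss of binding should raise donor emission as acceptor emission falls.

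Then we ask how a compound might prevent binding. The interface depends on a divalent metal ion in CMG2, which is why EDTA works. A chelator could do likewise, although a hypothetical 10 mM stock gives only 75 µM compound, too little to strip millimolar magnesium or calcium. If we rely on trace metal, chelation becomes plausible. Tween makes colloidal aggregation less likely, but the two-hour preincubation leaves time for reactive or protein-binding compounds to act. These would still reduce binding, just less usefully.

So we can call those few reproducible primary hits that probably inhibit the CMG2–protective antigen interaction under these conditions, and 0.2% is a believable hit rate. We can't yet say which protein they bind, how selectively, or whether they protect cells. We would next run dose responses on fresh compound with excess divalent metal, counterscreen against an unrelated FRET pair, and confirm by an independent method such as surface plasmon resonance.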